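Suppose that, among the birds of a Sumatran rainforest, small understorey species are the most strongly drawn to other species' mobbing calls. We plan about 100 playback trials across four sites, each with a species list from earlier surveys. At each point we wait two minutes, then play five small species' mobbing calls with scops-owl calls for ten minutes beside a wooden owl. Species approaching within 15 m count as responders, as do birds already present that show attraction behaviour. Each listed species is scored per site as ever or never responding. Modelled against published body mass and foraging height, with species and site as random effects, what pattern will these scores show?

Playback surveys work best on birds that are close enough to hear the calls and that visibly change their behaviour. Scoring against a site list also assumes that each listed species gets a reasonable chance to respond. Rainforest birds meet these conditions unevenly.

One concern is that small understorey birds may be near the observer anyway. To create the pattern alone, ordinary passage would often have to be mistaken for attraction. However, birds already present count only if they show attraction, and a directed approach with scolding is usually distinctive. Some passers-by will be miscounted over roughly 25 trials per site, but they are unlikely to dominate when attraction is real, as supposed here.

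Opportunity also differs. Large, sparse species may never be within earshot, while canopy birds may have to descend to come within 15 m. This could appreciably steepen the trait effects, but it acts in the same direction as the true preference. Conversely, ever-or-never scoring could flatten the pattern if nearly every species eventually responded, which is unlikely for a full rainforest list containing many birds that seldom mob.

The scores should therefore show the probability of responding falling with both body mass and foraging height, with small understorey species most often recorded as responders. Both coefficients should be negative, although their sizes will reflect encounter rates as well as strength of attraction.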